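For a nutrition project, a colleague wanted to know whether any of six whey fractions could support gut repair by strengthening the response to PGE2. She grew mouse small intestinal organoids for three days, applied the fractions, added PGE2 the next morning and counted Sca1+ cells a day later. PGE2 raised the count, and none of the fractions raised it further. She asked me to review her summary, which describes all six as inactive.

Resting organoids before treatment is customary, but it uses up the roughly 72 hours of spontaneous YAP activity that an enhancer may need to sustain. PGE2 still induces Sca1 afterward, so her positive control cannot exclude a false negative. She should apply fractions or vehicle one day after plating, renew them with and without PGE2 on Day 2, and count on Day 3. Early-only enhancement is known for melatonin and is unproven for whey, so she should run her original schedule alongside. Meanwhile, her summary should say that early addition remains untested.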